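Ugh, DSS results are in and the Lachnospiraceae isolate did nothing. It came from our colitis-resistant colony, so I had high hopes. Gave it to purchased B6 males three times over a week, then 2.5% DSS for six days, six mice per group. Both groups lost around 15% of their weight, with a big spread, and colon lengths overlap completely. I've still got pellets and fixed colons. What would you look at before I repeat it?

I'd first check whether the isolate ever colonized. Lachnospiraceae often struggle to establish in mice with an intact microbiota, and six per group with that spread could only reveal a large effect, so you haven't ruled it out.

1. Run strain-specific qPCR on the pellets, with resistant-colony feces as a positive control. Include untreated mice, since purchased B6 carry close relatives. Signal within a day or two of gavage may just be transit, and DSS itself can deplete these organisms, so the best sample is several days after dosing but before DSS.
2. Check that the dose was alive. Make a mock preparation, take it through the usual trip to the mouse room, and plate it before and after. If counts fall, use prereduced PBS with 0.05% cysteine in sealed vials.
3. Have the colons scored blind on H&E, especially distally. Histology can show protection that weight misses, although the overlapping lengths make a large benefit unlikely.
4. Plot weight loss by cage and starting weight, and check water intake if you recorded it. Clustering by cage means you need more cages per group.

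If it didn't colonize, give around 10^8 to 10^9 live CFU daily for two weeks and continue through DSS. Should that fail in a small pilot, try antibiotic pretreatment with a two-day washout in all groups, or germ-free recipients.

If it did colonize, the challenge may have swamped a modest effect. Pilot 1.5 and 2% DSS from a single lot, aiming for 5 to 10% weight loss. Then use 10 to 12 mice per group across at least four cages, mix bedding before treatment starts, and follow recovery to day 12 or so.

Either way, add a group given whole cecal contents from the resistant colony. If neither that nor the isolate protects, cross-fostering will help separate early-life microbial effects from host genetics.

If only the contents protect, the isolate may need partners that purchased and germ-free mice lack. Before dropping it, see whether an antibiotic such as vancomycin durably removes your resistant colony's protection while sparing part of the community, then add the isolate back to treated mice. Include untreated and antibiotic-only controls from that colony, bearing in mind that antibiotics can themselves alter DSS severity. Failing that, try other strains or a consortium.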